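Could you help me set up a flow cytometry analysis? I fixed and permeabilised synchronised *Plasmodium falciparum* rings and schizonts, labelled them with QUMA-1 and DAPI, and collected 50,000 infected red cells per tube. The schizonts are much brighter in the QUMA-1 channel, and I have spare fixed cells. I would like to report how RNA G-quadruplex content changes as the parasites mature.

Most people would start by comparing median fluorescence between stages. However, QUMA-1's selectivity for RNA in human cells appears not to hold in this parasite, where much of the staining is DNase-sensitive. Your cytometer sums nuclear and cytoplasmic light, so schizonts could be brighter simply because they contain more DNA. The evidence is limited and qualitative, so test your spare cells.

Split each stage into buffer-only, DNase (about 0.12 U/µl), RNase A plus T1, and double-digestion tubes. Incubate for one hour at 37°C, then add 1 µM QUMA-1 and DAPI, keeping an unstained aliquot. DAPI loss confirms DNA digestion but also ruins a DAPI gate, so identify infected cells with a parasite protein marker.

Using medians within each stage, estimate each enzyme's sensitive fraction as (buffer-only − digested)/(buffer-only − unstained). Fluorescence surviving double digestion suggests nonspecific binding or incomplete digestion.

Only signal that RNase removes and DNase spares is a candidate for RNA quadruplexes. Until you have measured it, report your histograms as dye fluorescence that probably includes substantial DNA signal.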